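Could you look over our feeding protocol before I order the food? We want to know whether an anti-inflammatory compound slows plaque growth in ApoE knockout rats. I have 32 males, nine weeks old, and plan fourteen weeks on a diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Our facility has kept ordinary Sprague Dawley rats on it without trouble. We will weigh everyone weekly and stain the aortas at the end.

Please change the order. That formula can kill all your knockouts within two weeks, apparently by flooding their lungs with fluid. Ordinary rats clear lipoproteins normally, so their health is no reassurance, and weekly weights may give no warning.

Use chow if mild root lesions at six months of age would answer your question. Otherwise, proceed as follows.

1. Choose a milder candidate, such as a 15% fat Paigen diet or a cholate-free Western diet.
2. Feed it to a few knockouts for at least four weeks, leaving the others on chow.
3. Observe breathing and activity at least twice daily, and euthanize any rat laboring to breathe.
4. Measure lipids beforehand, around day five and weekly. Stop the diet if they keep rising steeply.
5. Necropsy casualties promptly, using Oil Red O on frozen sections. Reject the diet if you find lung edema or fat emboli.

In the main experiment, score aortic root plaque and retain chow-fed knockouts for comparison. The mortality evidence is thin and other laboratories report mixed outcomes, so check your own line and keep watching after the pilot.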